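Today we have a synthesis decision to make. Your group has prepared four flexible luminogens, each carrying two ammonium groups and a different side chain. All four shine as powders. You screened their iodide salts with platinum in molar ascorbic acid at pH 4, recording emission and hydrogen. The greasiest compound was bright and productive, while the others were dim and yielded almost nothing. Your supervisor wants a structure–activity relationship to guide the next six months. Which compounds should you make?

You cannot tell yet, because you may only have ranked their willingness to precipitate. These molecules do useful photochemistry when their neighbours hold them still. You might expect a molar electrolyte to force them together, but ascorbate can actually dissolve them, probably by exchanging with the little iodide they brought along. Chloride or nitrate would be a poor remedy. You need a diffuse charge that pairs with the headgroups and joins the solid.

So take each compound, in that same donor solution, and add sodium iodide stepwise. Follow the fluorescence quantum yield to its plateau, and look for particles under the microscope. Expect to need tens of millimolar, though that guidance comes from a single family. And don't worry that iodide rules out platinum. You can still make hydrogen.

Now repeat your screen at each plateau, with controls receiving water. Give every sample the same quick precipitation, without heating. Slowly cooled crystals can be around ten times slower while remaining fairly bright, so rank by measured hydrogen. Then choose your next molecules.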